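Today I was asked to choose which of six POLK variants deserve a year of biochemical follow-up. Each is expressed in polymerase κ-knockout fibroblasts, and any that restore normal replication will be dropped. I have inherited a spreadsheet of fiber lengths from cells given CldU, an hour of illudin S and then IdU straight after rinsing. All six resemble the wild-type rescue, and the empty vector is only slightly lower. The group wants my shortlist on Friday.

I cannot drop anything while even the empty vector looks nearly rescued. Illudin S takes hours after washout to show its effect, probably because it needs activation, so these labels likely came too soon.

I will repeat with 30 minutes of CldU, the hour of drug, three hours in plain medium and 30 minutes of IdU. That sacrifices joined tracks, so I will divide each sample's median IdU length by its median CldU length. The interval is not a proven optimum, and I need to see empty vector separate clearly from wild-type rescue before shortlisting.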